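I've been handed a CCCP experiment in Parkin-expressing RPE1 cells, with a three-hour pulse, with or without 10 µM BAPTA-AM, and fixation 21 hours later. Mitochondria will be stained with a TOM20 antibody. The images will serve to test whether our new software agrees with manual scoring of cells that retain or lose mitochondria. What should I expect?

CCCP would spoil staining with a potential-sensitive dye, but an antibody needs no membrane potential.

This does resemble experiments in which one blocker stops two coupled processes and only one gets the credit. At 10 µM, BAPTA-AM can stall general autophagy, so retained mitochondria don't establish that mitophagy in particular needs calcium. That error, however, requires me to attribute the retention to something. I'm only comparing two ways of scoring the same images, and a cell with mitochondria counts as one whatever kept them there.

I expect extensive clearance with CCCP alone and strong retention with the chelator, which supplies both classes. I'll keep 10 µM, score the images blind to the software's calls, and report agreement for each class.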